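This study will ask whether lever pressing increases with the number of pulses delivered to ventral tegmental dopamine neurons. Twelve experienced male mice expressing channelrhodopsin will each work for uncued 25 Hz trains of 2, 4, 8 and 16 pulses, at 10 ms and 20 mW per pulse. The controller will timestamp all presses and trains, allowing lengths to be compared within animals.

**Primary comparison.** Once responding is stable with immediate re-arming, lengths will be compared under a 1 s lockout beginning at train offset. Immediate re-arming yields similar pressing for 4, 8 and 16 pulses, whereas the lockout separates them by reducing pressing for shorter trains. If 2 and 4 pulses both reach floor, as expected, they will be left unranked.

**Outcome.** We will divide presses outside stimulation, including unrewarded ones, by time outside stimulation. Trains earned are capped by the schedule and will not be compared.

**Pilot.** Because results vary between laboratories, each mouse will first receive 2 and 16 pulses at 0 and 1 s in counterbalanced order. We will include 4 pulses too, since 2 already separates from 8 without a lockout. A new or larger gap at 1 s will indicate masking by immediate re-arming. Random ratios averaging 5–10, which distinguish frequencies in rats but are not established for duration, will also be piloted.

The lockout will be fixed before main data collection, at 1 s unless the pilot supports adjusting it.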